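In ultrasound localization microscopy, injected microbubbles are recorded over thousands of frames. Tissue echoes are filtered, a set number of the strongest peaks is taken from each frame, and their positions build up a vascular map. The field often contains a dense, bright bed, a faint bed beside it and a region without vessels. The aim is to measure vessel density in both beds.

A quick reconstruction can put the faint bed's density at zero while rendering its neighbor perfectly. Suppose N peaks are kept. A dim bubble survives only if B + F < N, where B counts brighter bubbles and F counts brighter clutter and noise peaks. Choosing N above the expected bubble count guarantees nothing, because it ignores F.

This explanation is inferred from limited evidence, but it gives a test to run before questioning the biology or the scan. Remove N and hold everything else fixed. Coherent vessels appearing above the avascular background were lost in processing.

Without N, however, more false peaks enter, so measurement requires reducing them beforehand. Register frames by phase correlation. Apply singular value decomposition over about 800 frames, cutting at the singular value curve's first inflection. Subtract the avascular region's intensity standard deviation everywhere. Split the flow directions by temporal frequency sign, and localize each uncapped with a Gaussian kernel. Link by optimal assignment, retaining tracks of at least 10 consecutive frames. Measure density once the beds are distinct and the avascular region is nearly empty.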